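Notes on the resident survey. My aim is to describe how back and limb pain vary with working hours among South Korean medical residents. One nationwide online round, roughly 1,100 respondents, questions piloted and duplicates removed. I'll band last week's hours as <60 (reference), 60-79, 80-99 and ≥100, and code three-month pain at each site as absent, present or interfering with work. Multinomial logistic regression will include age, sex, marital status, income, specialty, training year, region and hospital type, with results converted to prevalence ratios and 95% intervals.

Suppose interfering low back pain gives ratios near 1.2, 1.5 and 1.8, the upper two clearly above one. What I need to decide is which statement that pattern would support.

Your model leaves out physical workload, distress, smoking and drinking, so it is worth asking whether they could produce the gradient. To explain a ratio of 1.8 entirely, an omitted factor would need roughly a threefold association with both the longest hours and pain, or a stronger link with one to offset a weaker link with the other, beyond your existing adjustments. Smoking and drinking are unlikely to come close. Workload and distress are stronger candidates, but specialty and training year already absorb some of their variation, and both are partly ways in which long hours could lead to pain. Adjusting for them might shrink the ratios, but residents working longer hours would still have more pain, which is what you set out to describe.

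I also considered the mismatch between last week's hours and three months of pain. Rotations will put some residents in an unrepresentative band, and some with bad pain may have cut back. Both would more likely flatten the gradient than create it. In the other direction, longer hours give pain more opportunity to interfere with work. That could contribute to this particular outcome, so keep its definition explicit and show the non-interfering category alongside it.

The pattern would support this statement: "Among responding South Korean residents, longer weekly working hours were associated with a progressively higher prevalence of low back pain that interfered with work. After adjustment for demographic and training characteristics, prevalence was about 50% higher at 60 to 79 hours' next band, 80 to 99 hours, and about 80% higher at 100 hours or more, compared with under 60 hours." Report the 1.2 for 60 to 79 hours with its interval, as consistent with the gradient but inconclusive alone if it includes one. This is a sound cross-sectional association, although it does not establish how much pain would fall if hours were cut.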